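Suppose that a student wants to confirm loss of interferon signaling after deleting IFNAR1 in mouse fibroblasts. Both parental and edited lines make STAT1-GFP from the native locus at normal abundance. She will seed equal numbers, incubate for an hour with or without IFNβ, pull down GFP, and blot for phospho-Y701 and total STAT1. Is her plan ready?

An engineered protein is standing in for the natural one, which raises the question of quantity. Stand-ins are often overproduced, and can then be activated outside normal control. With transiently overexpressed STAT1, Y701 phosphorylation sometimes persists without the receptor, so that a knockout appears to signal.

That artifact requires surplus STAT1, and these cells have none. The fusion is made from the gene's own locus in ordinary amounts, so there is no expression level to bring down.

She can proceed unchanged. She should normalize each phospho-Y701 band to total STAT1 and compare treated with untreated samples. Strong induction in the parental line and none in the edited line would confirm the loss.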